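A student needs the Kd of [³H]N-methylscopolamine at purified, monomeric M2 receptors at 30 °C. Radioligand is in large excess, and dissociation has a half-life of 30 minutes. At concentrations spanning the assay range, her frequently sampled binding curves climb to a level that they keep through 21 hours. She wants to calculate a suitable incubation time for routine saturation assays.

Sites with unchanging affinity fill without overshooting. Digitonin extracts of M2 from Sf9 cells apparently lose affinity slowly, so their binding peaks early, falls to a plateau, and requires about 15 hours. Her curves never fall, so the ordinary derivation applies.

For bound ligand B, total sites R, and free ligand L, mass action gives dB/dt = k_on·L·(R − B) − k_off·B. Integrating from zero gives B(t) = B_eq·[1 − exp(−(k_on·L + k_off)·t)].

The rate is at least k_off, so five dissociation half-lives leave a shortfall of at most 1/32. She can incubate for 2.5 hours.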